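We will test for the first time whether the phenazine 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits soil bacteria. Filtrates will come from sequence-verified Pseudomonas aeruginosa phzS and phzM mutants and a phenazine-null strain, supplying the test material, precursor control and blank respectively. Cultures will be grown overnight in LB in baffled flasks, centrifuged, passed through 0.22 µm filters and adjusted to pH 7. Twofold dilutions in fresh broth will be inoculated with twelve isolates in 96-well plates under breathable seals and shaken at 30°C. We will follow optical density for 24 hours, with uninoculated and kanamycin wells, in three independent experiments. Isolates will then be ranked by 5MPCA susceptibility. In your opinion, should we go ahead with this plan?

The genetics make sense on the board: PhzM methylates phenazine-1-carboxylic acid to give 5MPCA, and PhzS converts that to pyocyanin. A phzS mutant should therefore make our compound, while the phzM mutant stops at the precursor. What we need to know is whether the molecule survives until a soil bacterium meets it.

Once made, 5MPCA is a reactive N-methylphenazinium compound that would normally be passed quickly to the next enzyme. Here it sits for hours in warm, aerated, increasingly alkaline broth full of amines and other nucleophiles. It can turn into red aminated derivatives such as aeruginosin A, among other products. Filtration then removes the cells that were replenishing it. Whatever remains waits through pH adjustment and dilution before entering fresh, warm broth for another day. Our isolates may receive only a brief, unknown dose, followed by prolonged exposure to its products.

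The controls handle other worries reasonably well. Pseudomonas releases many inhibitors, but the phenazine-null filtrate gives us an approximate background, and the phzM filtrate addresses the precursor. Neutralization deals with alkalinity, while uninoculated wells help with pigment absorbance. None of these separates 5MPCA from its derivatives, because both are specific to the phzS filtrate. Sequence verification confirms the strain without telling us what is in the tube. We could therefore mistake decay for resistance, or a derivative's toxicity for susceptibility, and slow-starting isolates might escape exposure altogether.

I would not run the ranking as written, and I am fairly confident that instability is a serious risk. I would make two changes. First, we should measure intact 5MPCA over time in the assay medium by LC-MS. Second, we should replace the overnight filtrate with freshly prepared, quantified 5MPCA, using exposures short enough to fit that measured lifetime and reading subsequent survival. Otherwise, we would only be ranking sensitivity to phzS mutant filtrate.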